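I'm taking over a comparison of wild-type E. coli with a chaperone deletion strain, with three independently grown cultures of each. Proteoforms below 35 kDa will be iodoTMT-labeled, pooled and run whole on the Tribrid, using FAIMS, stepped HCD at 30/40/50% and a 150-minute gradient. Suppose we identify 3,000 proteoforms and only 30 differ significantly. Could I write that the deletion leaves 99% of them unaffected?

Pseudoreplication is the standard objection, but these cultures are independent.

The denominator bothers me more. It counts successes at one task, while the numerator requires success at another, performed under the same conditions. If those conditions suit only the first, many items are counted without ever being tested. My 3,000 would come from sequence fragments and my 30 from reporters, so I'd be calling unmeasured proteoforms unchanged and understating the deletion's effect.

Perhaps 1,200 would contain cysteine. Because sequencing energies are too low to free iodoTMT reporters efficiently from whole proteoforms, only about 300 of those might have every channel, however clean their ratios. Thirty changes would then be a tenth of those tested, so I couldn't write that sentence.

I'll split the acquisition into CID at 25% for identification and HCD at 80% for quantification on every precursor. That should give about twice as many testable proteoforms, though still only some 60% of cysteine-containing identifications. Then I'll report changes as a fraction of the cysteine-containing proteoforms with six reporters.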